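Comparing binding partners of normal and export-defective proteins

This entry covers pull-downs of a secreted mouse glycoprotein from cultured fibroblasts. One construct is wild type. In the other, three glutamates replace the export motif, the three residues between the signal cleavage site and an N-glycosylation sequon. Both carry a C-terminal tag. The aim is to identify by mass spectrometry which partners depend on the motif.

Lost partners are usually credited to the motif, but they might need the glycan. In Cab45 translated in vitro, this substitution prevents glycosylation despite an intact sequon and continued signal cleavage.

1. Run both proteins with and without PNGase F, because labs report differing outcomes and some acidic mutants stay glycosylated.
2. Confirm that wild type drops, which shows that digestion worked.
3. If the mutant drops equally, it retains its glycan, so compare directly.
4. Otherwise, change the sequon asparagine to glutamine in both, removing the glycan difference, and submit that pair for mass spectrometry.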